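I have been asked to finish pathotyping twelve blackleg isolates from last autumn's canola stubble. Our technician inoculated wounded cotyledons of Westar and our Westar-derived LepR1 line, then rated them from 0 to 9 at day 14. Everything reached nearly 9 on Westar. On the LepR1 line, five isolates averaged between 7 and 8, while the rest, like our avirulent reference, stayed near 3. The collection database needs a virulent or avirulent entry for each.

Before I enter those five, I need to retest them on LepR1 in a background that expresses it strongly, such as Topas. A Westar-derived background can weaken the response so much that an avirulent isolate scores 7 or 8 where it would otherwise score 3 or 4. The usual cutoff of 6 would mislabel it. Our reference looks reassuring, but the weakening differs among isolates, so one good control cannot vouch for the others.

I will sow verified, homozygous Topas-LepR1 beside plain Topas and include several known avirulent isolates and a virulent one. For each combination, I will read about 32 lesions on eight seedlings at days 10 and 14. Topas must exceed about 8 by the second reading, or I repeat the test. On the differential, avirulent controls should fall around 2–5 and the virulent control above 8.

An isolate that then approaches its Topas score is virulent, and one that is clearly restricted is avirulent. Today I can enter the seven low scorers as avirulent. The other five go in as undetermined.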